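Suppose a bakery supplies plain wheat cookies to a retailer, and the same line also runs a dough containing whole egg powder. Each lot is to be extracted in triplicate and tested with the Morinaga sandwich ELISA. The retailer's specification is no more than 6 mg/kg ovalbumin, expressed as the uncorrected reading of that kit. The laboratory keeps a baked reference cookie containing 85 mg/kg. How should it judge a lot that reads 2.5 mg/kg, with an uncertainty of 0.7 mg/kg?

Begin by asking what quantity the specification limits. When it limits the true ovalbumin content, trace readings in these cookies need special care. The kit recovers about four fifths of the protein at the level of this laboratory's reference, but little more than a third at a few mg/kg. A correction borrowed from the concentrated cookie then yields about half the real amount, and the lot must instead be judged against a reference dosed at the limit before baking.

This retailer, however, has defined its limit as the uncorrected kit reading. The number that comes off the plate is already the quantity to be judged, so recovery does not enter the comparison. Low-level reference cookies could not change the verdict, and the 85 mg/kg cookie should not be used to adjust it either.

Run the kit standards and usual controls, average the three extractions, and label the result as uncorrected. A reading of 2.5 mg/kg plus its uncertainty comes to 3.2 mg/kg, well below 6 mg/kg. Pass the lot against the specification.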